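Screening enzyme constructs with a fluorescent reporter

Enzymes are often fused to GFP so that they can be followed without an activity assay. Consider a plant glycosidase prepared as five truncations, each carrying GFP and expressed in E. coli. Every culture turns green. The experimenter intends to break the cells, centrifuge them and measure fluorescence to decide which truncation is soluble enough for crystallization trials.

Green color shows that GFP has matured, which it can do even in protein that aggregates. Sonication may break such deposits into particles that resist centrifugation. It is therefore useful for recovering protein but can exaggerate solubility.

For ranking, use mild detergent and omit sonication. Suspend identically grown cells in 4 mL of B-PER per gram, rock them at room temperature for 15 minutes, and centrifuge above 20,000 × g for 10 minutes. Restore the pellet to the supernatant's volume with the same reagent. From linear, background-corrected fluorescence readings, calculate:

Extraction efficiency = supernatant / (supernatant + pellet)

Higher values identify the more promising constructs, provided that a soluble control such as mEGFP extracts well. SDS-PAGE reveals dark protein and any GFP cleaved from the enzyme.

Support for this approach is informal, differs between laboratories and concerns fluorescent proteins themselves, so enzyme fusions require validation. Divide several cultures between detergent and sonication. When both fully release the control but only sonication releases a fusion, aggregation should be suspected. Confirm the chosen construct by size-exclusion chromatography, since extractable protein can still be aggregated.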